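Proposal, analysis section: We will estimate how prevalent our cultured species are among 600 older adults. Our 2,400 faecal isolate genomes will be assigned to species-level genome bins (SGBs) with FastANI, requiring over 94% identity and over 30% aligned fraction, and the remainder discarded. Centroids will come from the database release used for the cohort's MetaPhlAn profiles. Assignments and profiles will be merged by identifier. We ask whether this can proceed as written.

Review: Many readers would query database drift, but both halves of this analysis use one release. My concern is that the merge treats the outputs of two different assignment procedures as interchangeable. Drawing on a common list of categories doesn't make two procedures sort alike, and where their criteria diverge, similar specimens tend to be misfiled together.

FastANI compares whole genomes, and MetaPhlAn detects markers. Most labels will agree, but for some bins every isolate can be reported under another SGB. A common species would then be described as absent from older adults, or be given another bin's prevalence. Inspecting borderline hits wouldn't expose this, nor would a second whole-genome tool, because neither shows what the profiler does.

Please treat the nearest SGB as provisional and add one stage before merging. Take a random sample from every bin, including those with excellent matches. Three to five genomes each is a sensible, though untested, number. Add all the genomes you intended to discard. Simulate reads from each at tenfold coverage and the cohort's read length, and profile them exactly as the cohort was profiled.

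Cross-tabulate the two sets of labels. Keep those that agree, relabel a whole bin when all its tested members return the same alternative, and profile every member when they split. Genomes below the cutoff should take their profiler label, and be excluded only if neither method places them. With the merge made on these final identifiers, as MetaPhlAn prints them, I would support proceeding.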